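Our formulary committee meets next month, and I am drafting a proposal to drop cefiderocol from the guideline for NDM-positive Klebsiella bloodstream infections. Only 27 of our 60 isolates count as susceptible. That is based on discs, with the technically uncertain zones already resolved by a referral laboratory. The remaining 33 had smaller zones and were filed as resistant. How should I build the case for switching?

Hold the proposal until those 33 have been retested. With NDM producers, cefiderocol discs can falsely show resistance even below the uncertain range, so resolving only borderline zones may leave your rate far too low. Request iron-depleted broth microdilution on all 33, counting ≤2 mg/L as susceptible if your current table agrees. Add those isolates to the 27, divide by 60, and give the committee that figure with its method. Most might change category, but the evidence is narrow and some resistance is real, so measure it and apply no correction factor.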